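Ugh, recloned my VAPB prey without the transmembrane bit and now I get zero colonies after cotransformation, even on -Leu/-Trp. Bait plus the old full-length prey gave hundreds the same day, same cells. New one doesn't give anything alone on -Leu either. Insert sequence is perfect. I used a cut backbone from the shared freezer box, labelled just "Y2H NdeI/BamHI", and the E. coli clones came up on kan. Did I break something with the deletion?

Your deletion is almost certainly fine. That backbone is very likely the bait vector, pGBKT7, which carries kanamycin resistance and TRP1, whereas the usual prey vector, pGADT7, carries ampicillin resistance and LEU2. Both take NdeI/BamHI inserts. You'd have put two TRP1 plasmids into the yeast and no LEU2, so nothing can grow without leucine.

To confirm, look at the vector sequence upstream of the insert in your existing read. A Myc tag means pGBKT7, and HA means pGADT7. The T7 primer works on both, so good sequencing wouldn't have warned you. If the read doesn't show enough, send it for whole-plasmid sequencing, or transform it alone and check for growth on -Trp.

Then cut the insert out with NdeI/BamHI and ligate it into freshly cut, gel-purified pGADT7. The reading frame carries over between these two vectors. Your working full-length prey can supply the backbone if those sites are still unique. Select on ampicillin, which also eliminates any carried-over kan plasmid, and check the junction.

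Keep the accidental clone, since it's probably a ready-made VAPB bait for the reciprocal test once you've checked it for autoactivation. And relabel that freezer tube before it catches someone else.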